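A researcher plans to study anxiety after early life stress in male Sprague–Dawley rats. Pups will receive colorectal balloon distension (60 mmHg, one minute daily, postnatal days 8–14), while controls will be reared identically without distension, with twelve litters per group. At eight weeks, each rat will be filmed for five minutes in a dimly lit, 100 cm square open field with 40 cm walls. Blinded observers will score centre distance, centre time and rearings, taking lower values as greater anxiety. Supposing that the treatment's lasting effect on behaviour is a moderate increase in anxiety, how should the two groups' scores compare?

Let's start with what the arena asks of a rat. It can explore the exposed centre or stay beside the walls, and greater anxiety shifts that choice towards the walls. A metre-wide field gives adult rats a distinct centre, and dim light should leave controls willing enough to enter it that we have room to see a decrease.

Could distended rats simply move less? That would reduce centre distance and rearing without any change in anxiety. To explain the result, though, it would need to be an appreciable motor or motivational deficit persisting six weeks after seven one-minute distensions. The procedure can leave the gut hypersensitive, but we have little reason to expect impaired walking in an undisturbed adult, and our premise is that the lasting behavioural change is anxiety. Centre time is also less tied to speed, since a slow rat need not favour the walls. We can check from the same films by measuring total distance and the share travelled in the centre, remembering that anxiety itself can reduce movement somewhat.

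We might also wonder whether five minutes of open field behaviour is too variable to show a moderate shift. Individual rats will overlap considerably, and rearing is the least specific of the three measures. Twelve litters per group gives us a reasonable basis for comparison, although it does not guarantee that every measure reaches significance. That affects how clearly we see the difference, without changing its expected direction.

So we expect the distended group to average less centre distance, less centre time and probably fewer rearings than controls. The differences should be moderate and clearest in the two centre measures, and reading them as increased anxiety is reasonable.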